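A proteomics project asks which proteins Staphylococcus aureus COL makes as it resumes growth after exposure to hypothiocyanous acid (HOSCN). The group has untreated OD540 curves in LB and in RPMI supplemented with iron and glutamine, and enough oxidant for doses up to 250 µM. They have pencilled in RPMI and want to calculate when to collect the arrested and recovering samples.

Untreated cells follow ln(OD/OD₀) = kt. Cells that pause for time D and then recover follow ln(OD/OD₀) = k(t − D). Thus D = t − ln(OD/OD₀)/k, using a reading from exponential regrowth. Sampling either side of D requires a real pause.

Low thiol content suggests that RPMI would lengthen D, yet there it stays near zero even at 250 µM. In LB, 135–250 µM gives roughly one to two hours. Therefore dose LB cultures at an OD540 of 0.5, calculate D, and schedule harvests around it. This unexplained ranking rests on COL alone, so measure it for other strains.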